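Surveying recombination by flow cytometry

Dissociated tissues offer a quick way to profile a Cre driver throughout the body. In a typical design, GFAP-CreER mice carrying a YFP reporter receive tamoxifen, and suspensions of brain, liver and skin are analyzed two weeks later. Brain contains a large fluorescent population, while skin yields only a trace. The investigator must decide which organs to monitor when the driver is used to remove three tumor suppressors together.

Most people would rank organs by percentage of YFP-positive cells and disregard skin. Yet that trace may include endothelium. Sparse endothelial recombination can leave vessels normal under Pten/Trp53 deletion and still cause nearly universal angiosarcoma when Ptpn12 is also removed. Add CD31, gate on live, single, CD45-negative, CD31-positive cells, and then measure YFP against uninduced controls. Collect at least 3,000 endothelial events per site across mice, since zero positives then bounds labeling near 0.1%. Confirm positives by searching CD31-stained vessels in sections. Only one line supports this concern, so test each driver.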